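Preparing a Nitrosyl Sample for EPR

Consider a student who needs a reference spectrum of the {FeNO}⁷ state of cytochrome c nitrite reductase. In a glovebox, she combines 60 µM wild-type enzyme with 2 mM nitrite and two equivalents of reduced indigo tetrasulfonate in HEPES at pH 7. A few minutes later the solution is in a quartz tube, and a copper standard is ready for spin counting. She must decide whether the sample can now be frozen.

A hasty verdict that this sample needs further treatment would cost ninety minutes for no benefit. Excess NO donor and long incubation are useful when a nitrosyl accumulates slowly and leaks NO after scarce reductant is spent, as can happen in active-site variants. This enzyme, however, is the wild type, which forms a stable nitrosyl within seconds. Nitrite and two equivalents of dye are sufficient. The student should freeze the tube anaerobically now, record its spectrum at nonsaturating power, and compare the double integral with that of her standard.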